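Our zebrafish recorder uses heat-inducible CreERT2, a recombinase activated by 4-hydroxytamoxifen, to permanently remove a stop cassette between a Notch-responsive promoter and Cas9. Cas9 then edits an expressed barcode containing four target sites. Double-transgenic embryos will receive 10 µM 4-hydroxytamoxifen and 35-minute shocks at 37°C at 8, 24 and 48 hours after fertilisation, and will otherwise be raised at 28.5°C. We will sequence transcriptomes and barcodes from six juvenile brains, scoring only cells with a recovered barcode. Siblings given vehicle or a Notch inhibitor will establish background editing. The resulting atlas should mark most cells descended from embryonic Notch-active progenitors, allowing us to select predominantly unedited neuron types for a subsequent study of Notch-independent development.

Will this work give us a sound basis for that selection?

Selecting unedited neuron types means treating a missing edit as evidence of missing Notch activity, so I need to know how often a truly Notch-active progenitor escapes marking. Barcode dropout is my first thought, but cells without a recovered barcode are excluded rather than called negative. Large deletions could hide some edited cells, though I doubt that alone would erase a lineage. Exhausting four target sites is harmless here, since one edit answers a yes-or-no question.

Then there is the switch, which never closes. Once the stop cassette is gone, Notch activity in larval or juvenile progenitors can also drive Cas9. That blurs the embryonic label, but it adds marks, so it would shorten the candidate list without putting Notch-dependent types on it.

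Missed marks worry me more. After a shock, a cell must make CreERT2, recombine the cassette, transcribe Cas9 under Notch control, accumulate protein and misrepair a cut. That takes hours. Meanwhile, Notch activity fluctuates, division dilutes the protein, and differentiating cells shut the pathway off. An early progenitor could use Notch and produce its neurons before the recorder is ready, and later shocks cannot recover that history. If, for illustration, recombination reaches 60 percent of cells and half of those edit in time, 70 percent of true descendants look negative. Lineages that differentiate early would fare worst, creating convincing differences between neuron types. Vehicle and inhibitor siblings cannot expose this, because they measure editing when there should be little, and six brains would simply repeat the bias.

But why should recombination reach even 60 percent? Each shock supplies CreERT2 temporarily, and the gaps last 16 and 24 hours. If few cells switch each time, late lineages will be missed too. Excision is permanent, so more frequent opportunities ought to help.

No calculation gives the number needed. Experimental evidence, though not extensive, indicates that three spaced shocks barely improve on one, which edits roughly a fifth of barcodes. Closely repeated pulses can edit most, without evident extra mortality but with larger deletions.

My answer is no, with reasonable confidence, and I would change the induction. After the 8-hour shock and overnight drug, place 24-hour embryos individually in PCR tubes containing 100 µl of 10 µM 4-hydroxytamoxifen. Run 16 thermocycler rounds of 25 minutes at 37°C and 45 minutes at 28.5°C, replacing the drug after the fourth. First verify that known Notch-dependent lineages, including early-born ones, become mostly edited. Then require your candidates to form under Notch inhibition before calling them independent.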